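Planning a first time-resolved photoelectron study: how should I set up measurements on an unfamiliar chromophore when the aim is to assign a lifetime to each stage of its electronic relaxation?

Start by choosing a probe that can ionise every state along the relaxation path, because population leaving your detection window looks just like a decay. Get a vapour absorption spectrum and calculate the excited-state and ionisation energies, including at relaxed geometries. Ionisation tends to remove the excited electron and leave the hole in place, so check that the probe takes each state to the cation state with the same hole. A deep hole may hide even a slow intermediate, so watch for triplets with no low-lying singlet counterpart. Pump the lowest bright band first. A 200 nm probe is a practical start if it passes that check, while high harmonics are better for following deep-hole states, low triplets or ground-state recovery.

- Check the mass spectrum for clusters and thermal decomposition.
- Calibrate electron energies and measure the cross-correlation in the chamber, using xenon or nonresonant ionisation of nitric oxide.
- Keep excitation to a few percent, and confirm that halving the pump energy leaves the kinetics unchanged.
- Use magic-angle polarisation for lifetimes, or keep both polarisations parallel to the detector for standard imaging.
- Take steps of about a third of the cross-correlation from −0.5 to 1 ps, then logarithmic steps to the end of the stage. Average many quick sweeps, recording pump-only and probe-only backgrounds in each.

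Fit the full spectrum globally with the fewest exponentials that leave unstructured residuals. A decay in one band matched by a rise in another supports a sequential step, whereas a sliding band suggests motion within one state. Assign the bands against your calculated binding energies, then test the scheme at a second pump wavelength. If the molecule absorbs the probe, include dynamics running towards negative delays, or they will distort your fastest lifetime.

Predicted blind spots are uncertain, so look for missed steps by transient absorption in an alkane at the same pump wavelength, allowing for vibrational cooling and different lifetimes in solution.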